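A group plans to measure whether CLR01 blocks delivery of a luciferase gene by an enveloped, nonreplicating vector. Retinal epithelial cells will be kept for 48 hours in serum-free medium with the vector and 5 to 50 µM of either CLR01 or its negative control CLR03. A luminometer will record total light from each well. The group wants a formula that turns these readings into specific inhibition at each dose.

Assume that background-corrected light is proportional to gene delivery, f, multiplied by the culture's capacity to produce signal, h. With all quantities relative to vehicle, L = f × h.

If CLR01 is tolerated, its wells give L₁ = f₁. If CLR03 leaves delivery unchanged, its wells give L₃ = h₃. Inhibition calculated from the pair is then

1 − L₁/L₃ = 1 − f₁/h₃.

This equals the true inhibition, 1 − f₁, only when h₃ = 1. Supposing f₁ = 0.3 and h₃ = 0.6, a true 70% would appear as 50%. Each compound therefore needs its own ceiling.

In serum-free human fibroblasts, CLR03 reduces metabolic viability within a day above about 17 µM, whereas 50 µM CLR01 is tolerated, so pairing stops at 15 µM. Epithelial cells exposed for two days need their own check.

Under the planned conditions, compare vehicle with both compounds at 5, 15, 25, 35 and 50 µM on one plate. Cap each at a preset threshold, such as 90% of vehicle in both MTT signal and nuclear count. Then, measuring viability in parallel, use the paired formula where both compounds pass, and report higher tolerated CLR01 doses as 1 − L₁, controlled by vehicle only.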